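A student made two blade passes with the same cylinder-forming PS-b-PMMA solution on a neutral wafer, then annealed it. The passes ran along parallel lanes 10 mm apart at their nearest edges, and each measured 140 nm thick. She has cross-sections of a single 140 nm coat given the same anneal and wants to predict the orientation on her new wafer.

A quick prediction from thickness alone can give the wrong orientation when one coat rests on another, because each apparently forms domains before their shared boundary heals. That requires overlapping coats. These lanes are 10 mm apart, so every coated point received polymer once and contains no boundary between coats. Each lane therefore orders as one 140 nm film between the neutral substrate and the free surface. Since the reference shares those conditions, she should predict its orientation for both lanes, away from their edges, and proceed with routine imaging.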